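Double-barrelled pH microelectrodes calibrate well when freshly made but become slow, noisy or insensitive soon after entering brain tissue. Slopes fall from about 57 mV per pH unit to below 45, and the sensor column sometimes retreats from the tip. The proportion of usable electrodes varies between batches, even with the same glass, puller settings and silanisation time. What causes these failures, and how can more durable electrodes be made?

The likeliest cause is inconsistent silanisation, which lets water creep along the glass, displacing the sensor and shunting its signal. Humidity and ageing silane can vary between batches despite identical timing. Bake pulled pipettes at about 200 °C for an hour, expose the sensing barrel to fresh dimethylaminotrimethylsilane vapour in a fume hood, then bake again. Keep the reference barrel unsilanised with a gentle flow of dry gas. Store them desiccated and fill on the day.

Next comes tip fouling or damage. Bevel to around 2 to 3 µm for extracellular work, open the pia and advance slowly. Leakage between barrels is the third candidate, so keep their back ends dry and separated, and prefer fused capillaries to thin-walled theta glass.

To distinguish these, inspect the tip and measure each barrel's resistance before and after insertion. A retreating column with falling resistance indicates a failed seal, whereas rising resistance and slow responses suggest clogging. Soak a few electrodes from each batch in saline for an hour, since failure there implicates fabrication.

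If retreat persists, use a cocktail stiffened with PVC, dissolved in THF and dried overnight, accepting somewhat slower responses. Separate pH and reference pipettes are the fallback, while concentric electrodes are better when speed matters. Always recalibrate afterwards, rejecting slopes below about 50 mV per unit.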